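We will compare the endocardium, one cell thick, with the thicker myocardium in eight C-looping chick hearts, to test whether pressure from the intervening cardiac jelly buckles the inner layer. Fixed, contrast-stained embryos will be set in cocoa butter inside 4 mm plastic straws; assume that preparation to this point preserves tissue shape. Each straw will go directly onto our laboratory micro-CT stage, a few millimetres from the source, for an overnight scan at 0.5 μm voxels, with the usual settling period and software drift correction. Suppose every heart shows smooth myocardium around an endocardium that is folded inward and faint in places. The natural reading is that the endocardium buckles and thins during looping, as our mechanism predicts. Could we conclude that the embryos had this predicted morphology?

I can take shape as preserved up to embedding, so what remains is the scan. At 0.5 μm voxels, a layer a few micrometres thick should be visible, though its thinnest stretches could fade. Faintness is already an uncertain measure of thickness.

Reconstruction also assumes that the specimen holds one shape throughout. Resin and paraffin provide that because they stay solid well above scanner temperatures. Cocoa butter softens in the upper twenties Celsius and melts by about 35 °C, lower if it set quickly. Here it sits millimetres from a warm source, in an enclosure, overnight, with no cooling mentioned. I don't know the straw's temperature, but a rise of several degrees is plausible and could be enough.

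Would settling or drift correction rescue this? Settling lets the mount reach its working temperature, which is no help if it is soft at that temperature. Drift correction realigns the whole specimen and cannot undo one layer moving relative to another.

What would I then see? The thicker myocardium should hold its shape better and tolerate slight blur. The delicate endocardium could sag or fold as its support softened, and movement during acquisition would smear it into faint patches. That is the very picture predicted by buckling and thinning. Smooth myocardium is therefore no internal control, and eight matching hearts don't help, because all eight get the same exposure.

The folds might be real, but I could not conclude from these scans that the embryos had them. Before committing the hearts, I would log the temperature inside a dummy straw through a full scan at the same position. I would then scan them with the straws cooled as needed to stay well below softening, and interpret only folds seen under those conditions.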